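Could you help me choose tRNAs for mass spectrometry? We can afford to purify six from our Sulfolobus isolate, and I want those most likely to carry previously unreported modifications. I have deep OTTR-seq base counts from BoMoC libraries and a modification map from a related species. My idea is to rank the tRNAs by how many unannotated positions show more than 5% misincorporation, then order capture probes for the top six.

Counting everything over 5% is the customary shortcut, but it could spend your budget on the tRNAs with the most noisy Gs and Cs. Unmodified G and C often cross that line, and with deep sequencing they can pass even a test against their own base's background. Rebuild the calls before ranking.

Using mature reads only, obtain the mismatch count k and depth n per position. Set t to the upper quartile of rates for each reference base, evaluate p = BetaCDF(t; k + 1, n − k + 1), and correct by Benjamini–Hochberg. Among sites with adjusted p < 0.05, **count only G/C above 10% and A/U above 5% toward the ranking**. Hold the rest as moderate-confidence reserves.

Next, use the relative's map to recognize and drop recurring shadows around strong modifications or in short repeats. Rank by the unannotated high-confidence sites that survive.

The false-call rate at these cutoffs has not been independently measured, so plot rates by base and favor candidates well clear of background before buying probes. This ranking will largely overlook pseudouridine, dihydrouridine and ribose methylations.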